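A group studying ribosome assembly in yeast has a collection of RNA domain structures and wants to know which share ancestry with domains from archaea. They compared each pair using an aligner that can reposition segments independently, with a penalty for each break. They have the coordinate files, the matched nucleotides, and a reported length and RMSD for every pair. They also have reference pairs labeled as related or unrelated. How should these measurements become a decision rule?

A rule built straight from the reported RMSD risks accepting unrelated RNAs merely because both contain helices. The reason follows from how that number is made.

For N matched positions xᵢ and yᵢ, the aligner gives each segment k its own rotation and translation:

E_bent = Σₖ min(Rₖ, tₖ) Σ(i in k) ‖xᵢ − Rₖyᵢ − tₖ‖².

Forcing all segments to share one transformation cannot lower this minimum, so E_rigid = E_bent + D, with D ≥ 0. D measures disagreement in how the segments are arranged. Relatives tend to inherit both pieces and arrangement, giving a small D. Unrelated molecules often have similar pieces arranged differently, giving a large D. Bending therefore erases useful evidence. A penalty reduces the number of breaks, but each accepted break still erases some.

To restore D, keep the matches and fit them all at once:

1. Take the matched pairs, preferably from before any final extension under a rigid distance cutoff.
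2. Discard the segment transformations. Read one atom per nucleotide, such as C3′, from the original files.
3. Subtract each molecule's matched-atom centroid, giving column vectors aᵢ and bᵢ.
4. Minimizing Σ‖aᵢ − Rbᵢ‖² means maximizing trace(RH), where H = Σbᵢaᵢᵀ. With the singular value decomposition H = USVᵀ, the solution is R = V diag(1, 1, det(VUᵀ)) Uᵀ.
5. Calculate RMSD = √(Σ‖aᵢ − Rbᵢ‖²/N). Keep all outliers, since they carry much of D.
6. Credit longer matches through s = RMSD − mN, where low values favor homology. Choose m and the threshold to reject the most training negatives at the required sensitivity.

The algebra holds for any coordinates, but the evidence for better classification comes from proteins. Check it for RNA by comparing rigid and bent true negative rates at equal sensitivity on held-out families. Inspect RNAs with mobile junctions, since true relatives can then have a large D too.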